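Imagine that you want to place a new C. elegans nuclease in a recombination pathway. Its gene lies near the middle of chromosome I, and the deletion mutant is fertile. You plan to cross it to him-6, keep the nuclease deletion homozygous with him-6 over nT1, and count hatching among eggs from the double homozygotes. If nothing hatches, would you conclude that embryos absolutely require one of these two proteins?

That conclusion would be premature. Worms of genotype mus-81; him-6 leave no viable progeny from nT1 stocks, yet from hT2 stocks about 15–20% of their eggs hatch. Your nuclease may behave differently, but counting more eggs from one stock won't tell you. Outcross, genotype doubles from balancer-free heterozygotes, and score about ten whole broods beside the originals, checking whether hatchlings breed. If you need a balancer, try hT2. Meanwhile, report a zero for your nT1 stock alone, and claim an absolute requirement only if the second route also gives zero.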